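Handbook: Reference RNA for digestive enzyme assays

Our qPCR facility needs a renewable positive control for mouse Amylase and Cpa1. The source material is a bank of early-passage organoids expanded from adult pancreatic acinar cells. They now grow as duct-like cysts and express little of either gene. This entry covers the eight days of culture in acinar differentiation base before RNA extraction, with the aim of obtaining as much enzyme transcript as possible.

1. On days 0 and 2, feed base containing 10 µM dexamethasone and 0.2 µM picropodophyllin. Both drugs start the return to acinar identity, so neither should be saved for later.
2. On days 4 and 6, replace all medium with base lacking both. This matters most, because continued exposure blunts the late rise in enzyme transcripts.
3. Extract RNA on day 8 and accept batches by Amylase and Cpa1, expecting partial recovery. Krt19 and Mki67 drop even when the drugs stay in, so they cannot certify a batch.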